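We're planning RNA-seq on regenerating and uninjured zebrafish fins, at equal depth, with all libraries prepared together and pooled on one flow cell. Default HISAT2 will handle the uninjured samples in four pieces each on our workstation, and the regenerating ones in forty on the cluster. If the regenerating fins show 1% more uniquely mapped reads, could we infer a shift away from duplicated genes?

**Best answer:** A sequencing batch effect is the usual suspect, but your shared preparation and flow cell take care of that. What remains unequal is how finely the data are divided. Software that teaches itself during a run is taught less by a smaller piece, so identical reads can get different verdicts.

HISAT2 teaches itself splice junctions. In human data, finer splitting makes some multimappers appear unique, probably by leaving alternative placements undiscovered, and the shift is about the size you propose. I would suspect the same in zebrafish, where it would mimic your hypothesis.

Before inferring anything, align one fin sample whole, in four pieces and in forty. Express unique reads and secondary alignments as percentage changes from the whole run. If the first rises and the second falls with piece count, splitting is contributing. Base the biological comparison on samples all aligned with the same few multithreaded processes.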